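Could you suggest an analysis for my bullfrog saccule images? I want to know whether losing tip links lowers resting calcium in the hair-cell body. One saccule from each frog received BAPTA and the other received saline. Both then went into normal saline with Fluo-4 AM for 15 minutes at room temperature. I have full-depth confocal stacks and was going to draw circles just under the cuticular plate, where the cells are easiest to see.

Move your measurements to the lower half of each cell. The bright zone under the cuticular plate is rich in mitochondria and vesicles that appear to trap Fluo-4, even with loading as brief and cool as yours. It stays bright when transduction stops, so your circles could miss a real decrease.

1. Check that the somata are unsaturated, and reslice along each cell's long axis.
2. Plot bundle-to-base intensity in several cells from both groups, noting where the puncta end.
3. Draw a box from halfway down the soma to just inside the basal pole. If puncta extend further, lower the top edge by the same rule in both groups.
4. Exclude very bright, extruding cells and those with splayed bundles, but keep cells that are merely dim.
5. Divide each box's mean intensity by the control mean from the same frog. Score bundles separately.

In chick cochlea, breaking tip links roughly halves basal fluorescence. Frog cells may differ, and trapping is inferred from appearance and unresponsiveness, so let your own profiles confirm the boundary.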